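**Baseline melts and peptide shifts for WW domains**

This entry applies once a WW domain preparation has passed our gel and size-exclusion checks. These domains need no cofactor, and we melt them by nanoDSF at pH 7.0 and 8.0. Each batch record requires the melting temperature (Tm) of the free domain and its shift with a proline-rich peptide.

Always compare untreated with Chelex-treated samples. Even a non-metalloprotein can carry stray zinc that raises Tm, and our purity checks cannot detect it.

1. Keep half the batch untreated, because the effect's size cannot be predicted.
2. Wash Chelex chelating resin in assay buffer until the pH settles, because fresh resin is alkaline.
3. Gently mix protein, buffer and peptide separately with about 50 mg/mL resin for an hour, since any of them can contribute metal.
4. Remove the resin and use metal-free plastic to prevent recontamination. Recheck pH and concentration, as both can change.
5. Melt both sets with and without peptide at each pH, since metal binding depends on pH. Use matched triplicates to estimate scatter.
6. Calculate Tm(untreated) − Tm(treated). If it clearly exceeds scatter, confirm removal with 1 mM EDTA and a second treatment, which should both match the treated Tm. One equivalent of the suspected metal should raise it, arguing against damage.
7. Record the treatment, the treated baseline and Tm(treated, with peptide) − Tm(treated, alone), so that metal effects are not credited to domain or peptide.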